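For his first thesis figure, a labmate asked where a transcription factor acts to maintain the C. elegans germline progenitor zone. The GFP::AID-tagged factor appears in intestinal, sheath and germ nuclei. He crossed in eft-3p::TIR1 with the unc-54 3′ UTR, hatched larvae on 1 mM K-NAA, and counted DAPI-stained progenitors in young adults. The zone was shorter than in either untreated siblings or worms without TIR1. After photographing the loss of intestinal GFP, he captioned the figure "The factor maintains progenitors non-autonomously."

The caption goes beyond the data, because he never examined the factor in germ cells after treatment. Prolonged auxin can allow eft-3p::TIR1 to deplete a germline protein heavily, most likely because a little TIR1 is made there. Some or all of the shortening might therefore arise within the progenitors. His controls establish that degradation matters, but leave its location open.

The most useful addition is a germline measurement under exactly his original conditions. He should introduce an independent germ cell marker, focus on the middle plane of the gonad by that marker, and take the mean GFP intensity of roughly three distal areas. Marked driver animals with no tagged factor provide the background. Tagged animals without TIR1 provide the reference. He then calculates (test − background)/(reference − background), where a value near one means the factor was spared.

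Every driver he uses needs this measurement, including on plain plates. Untreated siblings make an unreliable reference, since eft-3p and sun-1p drivers can both cause partial degradation without auxin.

Next, he should count progenitors with sun-1p::TIR1. If the zone shortens, the factor has a function in the germ line. If it stays normal despite depletion that matches or exceeds that of eft-3p, germline loss alone cannot account for the defect.

Alongside this, he should use ges-1p::TIR1 and lim-7p::TIR1 to test intestine and sheath, allowing for possible activity in other somatic cells. A shorter zone with demonstrably intact germline GFP would earn his caption. Germline-restricted versus whole-animal RNAi offers a separate check. Seeing the factor in germ nuclei does not by itself prove that it works there.

He may find that eft-3p spares his protein. The warning rests on one target, and not all groups see the same thing, which is why he should check. Meanwhile, the caption should read "Depletion shortens the progenitor zone; the site of action is undetermined."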